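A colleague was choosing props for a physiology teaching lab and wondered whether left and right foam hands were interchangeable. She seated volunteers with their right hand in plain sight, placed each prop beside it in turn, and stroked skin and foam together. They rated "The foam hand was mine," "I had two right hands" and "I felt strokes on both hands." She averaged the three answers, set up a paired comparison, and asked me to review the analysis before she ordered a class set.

The real hand stayed visible, and one of the three statements concerns touch on both hands. In this arrangement, that sensation can remain strong with a wrong-sided prop even as ownership weakens. Her average therefore includes an answer that contributes noise and hardly any difference. It could make the props look interchangeable when they are not.

I recommended that she first split the score back into its items. "The foam hand was mine" should decide the question, because its wording fits either prop. "Two right hands" is supporting evidence, since a volunteer looking at a left hand might deny it on logic alone. Touch is secondary. She should expect the first two ratings to fall with the left prop and the third to change little.

Next, she should compute O, the right-prop minus left-prop ownership rating, for every volunteer. Dividing the mean of O by its standard error gives the paired t statistic. She can compute T in the same way for touch. Testing O − T against zero then shows whether the two experiences respond differently, which one significant and one nonsignificant result cannot establish.

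Strong touch ratings with the left prop would show neither that it was owned nor that it failed as a control. Support for completely preserved touch is limited, however. To claim it, she should choose a negligible margin before looking and see whether the 90% confidence interval for mean T lies inside it.

Finally, I suggested three checks for her next session. She should ask whether the real hand still feels owned, compare ratings of simultaneous and alternating touch, and compare skin conductance responses when each prop is threatened. About two dozen volunteers is a reasonable starting point for the ownership rating, and the skin response needs about twice that. Her existing ratings can sharpen the first estimate.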